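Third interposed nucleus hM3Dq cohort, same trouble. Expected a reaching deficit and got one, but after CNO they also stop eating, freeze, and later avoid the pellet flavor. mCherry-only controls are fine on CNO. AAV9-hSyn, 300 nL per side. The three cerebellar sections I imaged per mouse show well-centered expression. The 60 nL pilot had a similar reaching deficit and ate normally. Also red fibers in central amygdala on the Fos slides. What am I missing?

You're probably also transducing the parabrachial nucleus, just rostral and ventral to interposed. It surrounds the superior cerebellar peduncle, which may channel virus there even from a well-centered site. Its projection to central amygdala suppresses feeding and drives freezing and taste aversion. The clean 60 nL pilot fits, and three cerebellar sections could easily miss the spread.

1. Image serial sections through the pons, comparing with the pilot. Look for mCherry cell bodies and Fos around the peduncle, where labeled interposed axons are expected anyway. Include the external lateral parabrachial nucleus. Red parabrachial somata confirm spread, while Fos alone suggests downstream activation.
2. Return to 60 nL, aim dorsally within interposed to stay clear of the peduncle, inject slowly, and wait ten minutes before withdrawing. Exclude mice with substantial parabrachial expression. If spread persists, try AAV2.
3. Treat the three cohorts' reaching data as confounded, since nauseated or frightened mice won't work normally for pellets. The pilot is your best evidence that the motor deficit is real.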